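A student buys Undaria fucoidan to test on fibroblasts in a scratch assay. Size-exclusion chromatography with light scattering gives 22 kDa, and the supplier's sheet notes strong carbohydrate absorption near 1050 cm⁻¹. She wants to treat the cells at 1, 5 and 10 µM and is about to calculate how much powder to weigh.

Do her data identify the powder? They do not. Material without fucoidan can give a plausible size, and even mannitol absorbs near 1050 cm⁻¹.

What should she measure first? She should seek the sulfate band at 1210–1260 cm⁻¹, quantify fucose by chromatography after acid hydrolysis, and measure sulfur by combustion. Together, these should show substantial fucose and sulfate in the untreated powder.

When can she calculate molar doses? She can do so once that lot's identity is confirmed. If either component is absent, her molarities would describe the wrong substance, and she needs new material.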